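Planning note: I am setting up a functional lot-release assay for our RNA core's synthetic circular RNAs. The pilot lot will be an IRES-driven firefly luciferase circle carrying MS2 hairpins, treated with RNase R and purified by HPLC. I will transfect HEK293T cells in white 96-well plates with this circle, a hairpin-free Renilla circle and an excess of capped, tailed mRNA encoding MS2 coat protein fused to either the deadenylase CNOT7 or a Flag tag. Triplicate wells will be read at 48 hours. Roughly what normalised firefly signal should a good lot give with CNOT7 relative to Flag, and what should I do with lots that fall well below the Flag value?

Tethered CNOT7 normally lowers reporter output by removing the poly(A) tail, which promotes decapping and exonucleolytic decay. A covalently closed circle has no tail, cap or free end, so this route predicts a normalised CNOT7 to Flag ratio near one. It is tempting to conclude that a much lower ratio reveals linear contamination.

That inference first requires the contaminants to be CNOT7 substrates that produce much of the light. The likely impurities are unspliced precursor and nicked circles, which ordinarily lack both a cap and a poly(A) tail. They are short-lived, and RNase R and HPLC should have depleted them. By 48 hours they should contribute little signal, so even a substantially nicked lot could give a ratio near one.

It also requires intact circles to be indifferent to CNOT7. However, CNOT7 binds CNOT1 and can thereby recruit the rest of the CCR4–NOT complex and associated repressors such as DDX6. This machinery can inhibit translation without deadenylation. Some IRESs escape such repression, depending partly on the initiation factors they use, but escape cannot be assumed for this unspecified IRES. A perfectly intact lot could therefore fall well below Flag.

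The Renilla circle corrects for delivery and general effects on expression, but it lacks hairpins and cannot correct for repression caused by tethering. The Flag fusion controls for coat protein binding alone. Excess effector mRNA makes inadequate tethering less likely, and triplicates improve precision, but neither separates repression from poor RNA quality.

A ratio near one is thus the expectation only if this IRES escapes repression, and no pass value can be set in advance. The assay risks both rejecting good lots and passing nicked ones, so low lots should not be discarded or repurified on this result. Release should instead rest on a denaturing separation that resolves circular from linear RNA, together with luciferase output relative to a reference lot without tethering.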